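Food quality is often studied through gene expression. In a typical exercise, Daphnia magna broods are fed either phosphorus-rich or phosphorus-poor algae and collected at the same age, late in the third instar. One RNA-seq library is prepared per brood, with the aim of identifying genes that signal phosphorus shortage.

A diet that slows development can leave broods in an earlier molt sub-stage, so a direct contrast may mislabel molting genes as nutritional signals. Classify each brood by kkv and nvd1, which are highest in premolt, and compare diets within sub-stages containing replicates of each. For residual variation, take the first principal component of both markers' variance-stabilized counts as phase, and test `~ phase + diet` against `~ phase`. This requires overlapping scores. Support comes from one D. pulex clone, so verify the markers across an instar in your species.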